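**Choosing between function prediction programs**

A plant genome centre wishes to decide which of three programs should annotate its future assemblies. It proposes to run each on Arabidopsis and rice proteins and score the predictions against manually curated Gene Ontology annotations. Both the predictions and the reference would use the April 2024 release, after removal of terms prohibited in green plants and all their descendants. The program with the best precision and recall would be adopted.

Curated annotations can lie beneath terms prohibited for the organism they describe. In the April 2024 ontology, removing plant-prohibited branches erases epidermal cell fate specification from Arabidopsis root genes. A program that correctly predicts this function then earns no credit for it, although the effect on the final ranking is uncertain.

Before scoring, enumerate the terms to be removed, both following and ignoring "regulates" links, and intersect them with the curated reference. Consult the source of each match. Transfer it to a suitable plant term, retain its term if justified, or discard it if unsupported. Rank the programs against this reviewed reference.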